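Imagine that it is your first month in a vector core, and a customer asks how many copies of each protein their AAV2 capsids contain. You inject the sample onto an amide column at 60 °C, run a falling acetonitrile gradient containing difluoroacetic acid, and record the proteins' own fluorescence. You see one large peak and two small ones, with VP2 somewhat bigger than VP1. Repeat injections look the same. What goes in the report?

Nothing goes in until you have rerun that sample near 25 °C. This is HILIC, where proteins partition into a water-rich layer on the packing. That process is thought to release heat, so warming the column loosens its hold. VP1 and VP2, already close neighbors, slide together, and the software hands part of VP1 to VP2. You can lose about half of the apparent VP1:VP2 ratio, enough to swap their ranking.

Why didn't your repeats warn you? Each one made the same mistake. Seeing three summits doesn't protect you either, because peaks can share plenty of area and keep separate tops.

So cool the column, keep the gradient shallow, and wait a little longer for VP3, VP1 and VP2, in that order. Then overlay runs at 25, 45 and 60 °C. If VP2 gains what VP1 loses, you are watching overlap. Choose the temperature that resolves them best with acceptable recovery and carryover.

The evidence for 25 °C is narrow, so make that overlay on your own column, and cross-check the proportions by intact mass spectrometry.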